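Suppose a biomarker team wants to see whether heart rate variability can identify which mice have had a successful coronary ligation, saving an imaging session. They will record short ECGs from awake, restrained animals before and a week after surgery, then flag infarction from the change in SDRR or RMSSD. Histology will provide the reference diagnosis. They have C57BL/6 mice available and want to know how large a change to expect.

Let B be baseline variability under restraint and F the low level remaining after infarction. The fractional fall is 1 − F/B. Because F is similar across these backgrounds, B determines the signal. For C57BL/6, B is near F, giving almost nothing. For C57BL/6 × 129/Sv F1 hybrids, B is about 3F to 4F, consistent with falls of roughly 60–80%.

Therefore, measure B in both backgrounds with ten-minute recordings under the intended conditions, and select hybrids if theirs is severalfold larger. Budget for half dying after infarction. Results differ among laboratories, so confirm the fall against shams.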